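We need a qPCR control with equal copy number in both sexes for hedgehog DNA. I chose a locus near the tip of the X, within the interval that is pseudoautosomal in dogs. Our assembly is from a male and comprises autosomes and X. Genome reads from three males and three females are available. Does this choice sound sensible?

Your assembly came from a male yet lists no Y, so that X tip could contain Y sequence that females lack. Dog coordinates cannot settle this. Normalise each animal's depth to its autosomes, keep uncovered sites, and calculate female:male depth in windows around the locus. You want about one, whereas two means X-specific and below about 0.3 means candidate Y, to be confirmed by male-specific PCR. Real Y can escape that cutoff, so accept the control only after seeing equal normalised Ct values in known males and females.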